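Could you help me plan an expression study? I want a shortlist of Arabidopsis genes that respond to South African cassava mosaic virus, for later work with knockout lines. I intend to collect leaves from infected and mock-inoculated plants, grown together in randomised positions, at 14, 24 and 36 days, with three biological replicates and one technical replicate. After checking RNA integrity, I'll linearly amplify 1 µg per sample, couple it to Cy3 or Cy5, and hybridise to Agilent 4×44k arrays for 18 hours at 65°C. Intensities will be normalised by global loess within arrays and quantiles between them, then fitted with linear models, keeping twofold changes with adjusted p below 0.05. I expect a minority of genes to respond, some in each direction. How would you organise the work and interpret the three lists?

The first thing I'd consider is whether processing could manufacture apparent responses. Linear amplification favours 3′ ends and copies some transcripts better than others, but each gene is compared with itself, so this largely cancels with equally intact RNA and 1 µg inputs. Gene-specific dye bias can survive loess, but it would only masquerade as infection if infected samples always carried the same dye. Use your technical replicate as a dye swap and that concern largely disappears.

Normalisation could mislead if most transcripts moved, or if changes were strongly one-sided at a given intensity. With a genome-wide array and a minority responding in both directions, there should be ample stable probes to anchor it. A false twofold change would need a large distortion, which is unlikely here and would usually show in the MA plots.

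Development matters too, since plants change considerably between 14 and 36 days. Your time-matched mocks handle ordinary ageing, although a virus-induced developmental delay would still count as a response.

I would go ahead as planned. Give the mocks the same inoculation without virus, confirm infection by PCR, and harvest equivalent systemic leaves at the same time of day. Pair infected and mock samples from each date on an array, giving nine arrays, or eighteen with dye swaps, and spread dates across slides and amplification batches. Model the swaps as technical replicates, so that n remains three.

Read each list as genes whose relative abundance differs with infection at that stage. Day 14 is likelier to capture earlier responses, while day 36 will include more consequences of disease. Test the infection-by-time interaction before calling a gene stage-specific, because it may simply have missed a cutoff elsewhere. Prioritise strong early or sustained responders with available insertion lines, confirm them by RT-qPCR on unamplified RNA, and let the knockouts show which affect infection.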